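When a common feature of true positives is made compulsory, the uncommon positives vanish from the results.

Biochemists sometimes accept a protein as part of a membrane complex only if it and a known subunit each capture the other. Real partners often succeed in just one direction, perhaps because a tag is hidden or the complex separates, and the rule excludes them.

Geneticists meet this difficulty when they demand high scores for DNA deletions and duplications on microarrays. Scores rise with the number of probes covered, so a strict cutoff discards small, real variants and leaves a catalogue skewed towards long ones.

In each case, the missing positives lie among the rejects.

**Worked case**

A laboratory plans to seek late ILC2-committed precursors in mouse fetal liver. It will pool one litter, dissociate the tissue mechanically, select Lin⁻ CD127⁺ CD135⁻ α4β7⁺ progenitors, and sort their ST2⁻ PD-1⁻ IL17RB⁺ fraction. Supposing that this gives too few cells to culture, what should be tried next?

A hallmark of early progenitors has here been given a veto over their descendants. The α4β7 gate corresponds to reciprocal capture or the high score, and late precursors may be the one-way partners or small variants. If so, pooling more litters would spend animals while still discarding the target.

In adult marrow, α4β7 falls with the arrival of IL17RB, whereas IL18Rα survives commitment and declines only after ST2 appears. Fetal liver may differ, so test the suspicion. Remove the α4β7 gate, sort Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells, and count how many lie below the old boundary. Grow those cells on OP9-DL1 with IL-7 at 20 ng/ml and SCF at 50 ng/ml. Precursors like the adult ones should yield mainly CD25⁺ ICOS-high ILC2s in five days.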